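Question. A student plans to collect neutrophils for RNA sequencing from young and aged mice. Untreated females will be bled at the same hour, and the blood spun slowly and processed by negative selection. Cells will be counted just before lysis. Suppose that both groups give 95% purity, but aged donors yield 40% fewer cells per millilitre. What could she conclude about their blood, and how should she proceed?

Model answer. The only count comes after material has been rejected. Any filter that disfavours one subset lowers the total and enriches the remainder, however clean its output looks. Genome-phasing software does this when it drops sequence ends that fail to align, making two parental copies seem shorter and more alike than they are.

The subset at risk here consists of neutrophils with bound platelets. These are common in mice, persist through slow spins and depress recovery, probably by being discarded in selection. Aged mice might have fewer neutrophils, or merely more aggregates. She cannot yet tell, and the sequenced cells may also be unrepresentative.

She should count neutrophils in whole blood, divide purified by starting numbers, and measure CD41 on Ly6G-positive cells before and after selection. If aggregates are plentiful, she should pilot platelet depletion before bleeding, which on thin evidence more than doubles yield. With approval, both ages receive anti-GPIbα, about 2 µg/g intravenously, or isotype antibody, several hours to a day beforehand. She should adopt it for both if platelets fall by over 90% and recovery rises while CD62L and CD11b remain unchanged.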